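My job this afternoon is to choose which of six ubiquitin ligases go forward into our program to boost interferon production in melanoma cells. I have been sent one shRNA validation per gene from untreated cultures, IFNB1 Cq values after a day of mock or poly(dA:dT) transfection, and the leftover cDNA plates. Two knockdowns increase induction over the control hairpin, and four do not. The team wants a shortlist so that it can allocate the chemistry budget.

Before cutting any ligase, I'll measure its transcript in the stimulated cDNA, alongside the mocks. Stimulation can undo knockdown within a day without shifting expression in controls, so the validation sheets could lead me to discard a real suppressor.

For each treatment, I'll calculate the fraction remaining as 2^−(ΔCq_knockdown − ΔCq_control), where ΔCq is ligase minus reference. Any negative candidate whose fraction rises toward 1 stays unresolved and gets a CRISPR knockout before we decide its funding. How often this happens is poorly established, but the leftover plates let me check.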